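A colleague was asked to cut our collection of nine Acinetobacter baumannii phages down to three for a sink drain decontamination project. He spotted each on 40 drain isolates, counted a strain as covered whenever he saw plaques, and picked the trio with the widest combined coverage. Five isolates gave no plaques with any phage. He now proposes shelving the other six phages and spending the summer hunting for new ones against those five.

Test the plaque-free pairs for replication in broth before choosing the trio or starting the hunt. His ranking treats every such pair as a failure, yet A. baumannii can propagate phages in liquid that leave its lawns unchanged or merely cleared. Both the ranking and the apparent gaps could change. There is too little evidence to apply a general correction, so begin with the five uncovered isolates.

Add 10^4 PFU/ml to overnight cultures diluted 1:100 in 6 ml LB. Shake triplicates at 37°C for three days, diluting a hundredfold daily. Filter a sample from each day's growth and, crucially, titre it on a separate strain where that phage forms plaques. Include a permissive host, a bacteria-free tube and phage-free cultures. Unreplicated input ends around 1 PFU/ml, below the 200 PFU/ml limit of a 5 µl drop, so persistent plaques with clean controls demonstrate multiplication. Repeat late or lone positives from the original stock, as they may be mutants.

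Then recalculate coverage, keeping plate and liquid columns apart. Assess suppression separately with OD600 curves at a multiplicity of infection of 1 against untreated wells, using readings before clumping, roughly the first ten hours. Unchanged curves cannot exclude infection, and replication alone does not promise decontamination.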